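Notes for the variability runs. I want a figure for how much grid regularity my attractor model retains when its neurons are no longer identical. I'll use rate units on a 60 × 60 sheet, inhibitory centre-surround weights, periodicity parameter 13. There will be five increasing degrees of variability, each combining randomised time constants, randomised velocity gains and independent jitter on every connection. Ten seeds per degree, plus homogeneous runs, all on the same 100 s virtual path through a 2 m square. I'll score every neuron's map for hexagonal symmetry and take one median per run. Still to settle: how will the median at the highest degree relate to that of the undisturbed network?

Centre-surround inhibition forms a lattice of activity bumps on the sheet, and velocity input slides it along. A neuron gets a hexagonal spatial map only if that sliding faithfully follows the animal, which requires all lattice positions to be nearly equivalent. Weight jitter creates preferred positions where the lattice sticks, while unequal gains and time constants make its motion uneven. Errors accumulate over the 100 s, so fields smear or fall out of register.

Could this be peculiar to 60 × 60? A larger sheet might average out some disorder and shift how much jitter is tolerated, but the loss of equivalent positions occurs at other sizes too. The figure I want is also for this sheet, which every condition shares, so size does not alter the comparison.

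I expect the median at the highest degree to be lower than the homogeneous median, approaching zero if the jitter is strong enough to pin the lattice. The exact fraction retained depends on the jitter amplitudes and will come from the runs. I'll report both medians, their ratio and the spread across seeds.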